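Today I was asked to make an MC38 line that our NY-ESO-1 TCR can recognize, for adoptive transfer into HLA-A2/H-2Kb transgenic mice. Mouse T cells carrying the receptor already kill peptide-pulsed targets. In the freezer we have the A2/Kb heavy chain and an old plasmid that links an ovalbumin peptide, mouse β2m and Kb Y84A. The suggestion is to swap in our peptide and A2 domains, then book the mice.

A quick swap could make a good receptor look useless. An A2/Kb single-chain trimer with mouse β2m and Y84A can give no stimulation whatever, and moving to the Y84C disulfide trap can fail just as completely.

I will order a fresh insert. From the N-terminus, it needs the human β2m leader, our epitope, a cysteine-free 15-residue glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker and membrane-anchored A2/Kb. I will keep Y84 and introduce H74L, counting from the mature protein. That combination has the best support, but the evidence is narrow, and I cannot say which feature restores recognition.

I also need an irrelevant-epitope twin. After staining both lines for human β2m, I will compare killing and cytokine release, including undiluted supernatant. Pulsed MC38 expressing untethered A2/Kb will tell me whether that day's T cells work. If only the pulsed cells are recognized, I will change β2m species and groove residues one at a time. The mice can wait until I see a specific response, and their first job will be comparing engineered and parental tumor growth.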